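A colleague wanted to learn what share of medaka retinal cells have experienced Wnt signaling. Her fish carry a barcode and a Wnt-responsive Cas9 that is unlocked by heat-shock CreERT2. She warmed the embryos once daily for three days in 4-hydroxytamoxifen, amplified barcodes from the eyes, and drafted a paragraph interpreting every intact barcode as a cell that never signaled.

That interpretation is premature, because Cas9 may still be locked in most cells. Each shock probably provides CreERT2 only briefly, and spaced repeats add little. She should try frequent pulses in continuous drug. The zebrafish recipe is an early 35-minute shock at 37°C and overnight 10 µM 4-hydroxytamoxifen, followed by 16 thermocycler cycles (25 minutes at 37°C, 45 at 28.5°C) with single embryos in PCR tubes of drug. Editing can rise severalfold, although deletions lengthen. Medaka may need different timing and temperatures, so she should check editing and survival against once-shocked siblings.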